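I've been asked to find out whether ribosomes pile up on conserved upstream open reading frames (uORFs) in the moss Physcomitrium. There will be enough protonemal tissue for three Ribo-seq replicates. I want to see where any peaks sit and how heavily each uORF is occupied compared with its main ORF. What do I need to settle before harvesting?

I must cut the gel at about 20–38 nt when I purify RNA from the monosome fraction, because no analysis can restore fragments I have thrown out. Arabidopsis and maize ribosomes leave 21–25 nt footprints alongside long ones, even in cycloheximide, and the familiar 27–36 nt slice misses them. I can't assume moss behaves identically, but I should leave room for it.

What bothers me is where the losses fall. In those plants, short footprints can be enriched across the first 25 codons or so, which could cover much of a uORF. A narrow slice therefore probably reduces uORF-to-main-ORF ratios, though maybe very little. Short reads can also dominate stop codons, at least in one lab's hands, and many conserved-peptide uORFs pause ribosomes there. I could keep an elongation stall with long footprints while losing much of a termination peak.

After sequencing, I'll plot both ends of the reads around stop codons. If moss has both classes, the two peak lengths should show periodicity and matching 5′ ends, with 3′ ends separated by about 7–12 nt. I'll normalize each class separately, for plotting only, and look for relative enrichment of short reads at starts and stops. A modest short peak won't mean a failed library. Yields depend on the lab, ranging from the usual small fraction to around half.

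Next comes counting. Short leader reads qualify only if they are inside a uORF and in its frame. I'll hold both classes and both ORFs to the same frame rule and include the start and stop codons.

Finally, I'll return to raw counts and work out every ratio twice in each replicate, from all sizes and from the 27–36 nt subset. That shows whether the window matters in moss, without telling me which estimate is more accurate. If a consistent shift changes which uORFs I call stalling candidates, I'll stay wide and give short, long and combined values. If the calls hold, I'll give each ratio with its window and move on.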